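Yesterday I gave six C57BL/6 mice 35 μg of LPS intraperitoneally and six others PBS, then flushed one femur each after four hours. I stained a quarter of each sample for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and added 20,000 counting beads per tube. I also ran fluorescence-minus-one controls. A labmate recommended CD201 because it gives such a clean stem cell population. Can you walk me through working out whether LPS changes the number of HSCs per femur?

The choice that matters most is to count your HSCs before looking at CD201. It works well in resting marrow, but HSCs lose much of it within four hours of LPS. Whether you use it to replace Sca-1 or to tighten the gate, you will undercount the treated mice. For illustration, a positive fraction that fell to a third of its control value would look like a two-thirds loss from an intact pool. The conventional count should be about the same in your two groups.

1. Apply one set of gates to all twelve files, beginning with live single cells and then lineage-negative cells.
2. Take the c-Kit⁺ Sca-1⁺ population.
3. Within it, take CD48⁻ CD150⁺ cells. These are the HSCs you will count.
4. For each mouse, calculate HSCs per femur = (HSC events ÷ bead events) × 20,000 ÷ 0.25. Compare these values between groups as your primary result.
5. Now plot CD201 within that population, placing the cutoff with your fluorescence-minus-one tube. Report its intensity, the percentage positive, and the positive and negative cells per femur.
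6. Read the subsets against the total. If the negatives rise as the positives fall and the sum holds, the cells have most likely changed phenotype.
7. Overlay the PBS and LPS histograms for Sca-1 and c-Kit. If they have shifted and the total differs too, count with and without Sca-1 to investigate progenitor contamination.

Your labmate may suspect that the negative cells are not stem cells. However, CD201⁻ HSCs from untreated mice can give multilineage output and rebuild both subsets, though they engraft less well. You would still need transplants to claim anything about functional numbers.

Your conditions match those for which the conventional gate appears stable, but the evidence is sparse, so do the checks. A 24-hour group would show whether CD201 rebounds as expected, although Sca-1 induction may inflate totals by then.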